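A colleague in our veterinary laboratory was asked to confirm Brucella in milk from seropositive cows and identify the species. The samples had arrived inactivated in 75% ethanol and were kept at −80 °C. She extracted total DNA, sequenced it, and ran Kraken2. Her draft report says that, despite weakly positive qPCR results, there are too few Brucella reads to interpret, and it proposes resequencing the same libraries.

Resequencing would mostly buy more cow reads, which typically exceed 95% in such extracts. She should re-extract with host depletion. Although ethanol might seem to preclude selective lysis, HostZERO can still make Brucella detectable at a few tens of cells per mL.

She should pellet 4 mL of mixed sample at 16,000 × g, drain it thoroughly, and resuspend in 200 µL of PBS. Depletion must finish before bead beating, which takes 3 minutes at 50 Hz in a precooled mill. Extracts below 2 ng/µL go into TruSeq Nano at a fixed 50 µL, and Kraken2 hits need BLAST confirmation.

The evidence is narrow and losses remain possible, so she should first check that depleted splits give more target reads per million than undepleted ones and clearly exceed background. Controls should include unspiked milk, milk spiked before preservation, and kit blanks, which expose false gains in families such as Pseudomonadaceae.

Species identification takes about 1,000 target reads, so the depth in millions is 1,000 divided by the pilot's reads per million. The best match is the candidate genome with the fewest SNPs per covered base.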